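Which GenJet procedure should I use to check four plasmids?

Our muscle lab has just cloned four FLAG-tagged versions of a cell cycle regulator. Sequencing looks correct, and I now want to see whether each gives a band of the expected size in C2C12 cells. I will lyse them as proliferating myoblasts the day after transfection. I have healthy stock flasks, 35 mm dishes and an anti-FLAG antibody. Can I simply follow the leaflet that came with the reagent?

Yes, follow the leaflet. Its suspension procedure causes trouble when C2C12 cells must afterward become myotubes, because they fuse poorly and give little protein. In that situation, people should transfect attached, nearly confluent cells in a small serum-free volume and begin differentiation about 3.5 hours later.

You are lysing proliferating myoblasts the next day, so their ability to fuse has no bearing on your result. Growing them almost to confluence could even complicate things, since crowding encourages them to leave the cell cycle.

Take the exact amounts and times from the leaflet for your GenJet formulation, and proceed as follows.

1. Start with healthy, subconfluent flasks. Label one dish for each construct, one for empty vector and, if available, one for a FLAG plasmid known to express.
2. Trypsinize the cells, stop the trypsin with growth medium, and count them.
3. Put the recommended number into a tube for each dish, pellet gently, and remove the supernatant.
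4. Prepare the DNA and GenJet complexes in serum-free DMEM. Time this so that they are ready when the pellets are.
5. Gently resuspend each pellet in its complexes and incubate at 37°C for the stated time.
6. Add warm growth medium and plate the cells. Keep them in growth medium, changing it as directed.
7. The next day, check that cells have attached and spread. Rinse away floating cells with PBS and lyse the rest on ice with protease inhibitors.
8. Load equal amounts of total protein beside a size marker, then blot for FLAG and a loading control.

You are looking for a band near each predicted size that is absent from the empty-vector lane. If the positive control is also faint, check cell health, DNA quality and the blot itself. If only one construct is faint, examine that plasmid preparation and consider whether its protein is unstable.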